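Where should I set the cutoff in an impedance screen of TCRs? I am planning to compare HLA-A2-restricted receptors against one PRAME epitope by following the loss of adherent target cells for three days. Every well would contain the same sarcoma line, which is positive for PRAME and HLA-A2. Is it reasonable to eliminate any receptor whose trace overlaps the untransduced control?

Put a second, unrelated target on the plate before eliminating anything. An adherent, PRAME-negative, HLA-A2-positive line given full-length PRAME would do, next to its empty-vector counterpart. For a fresh screen, I would try a range of antigen levels across the backgrounds, with one high expresser. Normalize each line to its own wells with untransduced T cells, and save supernatants for IFN-γ.

However many time points it contains, a trace describes just one receptor on one line. The cautionary example is the HBV epitope S172: a TCR can leave antigen-positive HepG2.2.15 untouched and still kill a HepG2 line making more envelope, or infected HLA-A2-expressing HepaRG. The extra wells will help you find out whether your sarcoma hides activity too. A killing control against another epitope cannot tell you, even if that epitope is also from PRAME.

Eliminate a receptor for inactivity only when it is negative on all targets, one of which must be known to present your epitope. Move any with antigen-dependent activity on to confirmation against tumour cells that naturally express PRAME.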